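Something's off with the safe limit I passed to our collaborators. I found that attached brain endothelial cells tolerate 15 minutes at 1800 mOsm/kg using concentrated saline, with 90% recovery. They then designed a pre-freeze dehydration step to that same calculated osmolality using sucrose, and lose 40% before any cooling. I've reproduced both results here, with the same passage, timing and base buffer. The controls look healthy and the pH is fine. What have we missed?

Most likely, your saline limit doesn't transfer to sucrose, which can damage attached endothelial cells more than salt at the same calculated osmolality. This may not hold everywhere, so check that the gap isn't just concentration. Concentrated sucrose is strongly non-ideal, so a recipe based on molarity can substantially overshoot 1800 mOsm/kg. Measure both solutions, undiluted, on a vapour pressure osmometer and rematch them.

If the gap persists, salt may enter the cells and limit shrinkage, or viscous sucrose may pull off loosened ones, though neither is established. The cells may also differ in their response to washout. Image cell volume with calcein during exposure, count attached cells before and after washout, and compare abrupt with stepwise dilution. If stepwise dilution rescues them, adopt it.

Tell your collaborators now that the limit applies only to saline. Then run matched 15 minute sucrose and saline series from 600 to 1800 measured mOsm/kg, score next-day recovery, and choose a step below where losses begin in the more damaging solute.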